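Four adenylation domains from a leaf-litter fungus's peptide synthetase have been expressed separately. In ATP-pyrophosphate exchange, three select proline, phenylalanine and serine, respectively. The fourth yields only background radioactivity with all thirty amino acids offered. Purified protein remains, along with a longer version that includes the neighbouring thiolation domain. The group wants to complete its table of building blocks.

Start from the reaction: amino acid + ATP ⇌ aminoacyl-AMP + PPi.

Label enters ATP only from right to left. Zero signal can thus mean either no activation or no reversal. How often the latter occurs is unknown, so measure the forward direction before discarding anything. Hydroxylamine does this by turning the adenylate into a hydroxamate, which forms a coloured iron complex.

Retest all thirty amino acids at 5 mM in 300 µL with 10 µM domain, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris (all pH 8, 30 °C, 16 hours). Develop with one volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, centrifuge, and measure A540.

Substrates can contribute colour themselves, so net signal is sample minus its enzyme-free blank. Rank by 100 × net / highest net, requiring a clear margin over the no-amino-acid control.

Finally, load the longer, phosphopantetheinylated protein with the leading candidate. Each attachment loses water, so intact mass rises by n × (amino acid mass − 18.01 Da). Surplus substrate can push n above one, so supply roughly two equivalents of amino acid and ATP.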